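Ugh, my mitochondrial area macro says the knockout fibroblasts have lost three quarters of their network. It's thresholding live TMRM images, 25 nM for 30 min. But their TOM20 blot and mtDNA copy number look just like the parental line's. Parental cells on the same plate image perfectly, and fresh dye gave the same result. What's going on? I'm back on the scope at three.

Your knockout probably has a lower membrane potential, leaving its mitochondria too dim for the threshold. TMRM uptake depends on potential, and normal TOM20 and mtDNA suggest the mass is still there.

At three, I'd check these in order:

1. Test for low potential. Brighten your existing images and look for a faint network, then co-stain with 100 nM MitoTracker Green for 30 minutes, which depends much less on potential. A full green network with weak TMRM supports this. Finish with 5 to 10 µM FCCP in one well per line to establish background.
2. Rule out dye efflux. Clones can differ in multidrug pump activity, which can affect both dyes. If 20 to 50 µM verapamil during loading restores the signal, use it in both lines.
3. Check the mask. Overlay it on the raw image, because fragmented mitochondria may fall below your minimum particle size. Lower that limit if so.

Start loading by 2:15, keep TMRM in the imaging medium, and use identical settings for both lines. From now on, measure area from the green channel and report TMRM intensity within that mask separately.

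If MitoTracker is also dim or you have none, fix a spare well in warm 4% PFA for 15 minutes and stain for TOM20, which gives you network area regardless of potential or pumps.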